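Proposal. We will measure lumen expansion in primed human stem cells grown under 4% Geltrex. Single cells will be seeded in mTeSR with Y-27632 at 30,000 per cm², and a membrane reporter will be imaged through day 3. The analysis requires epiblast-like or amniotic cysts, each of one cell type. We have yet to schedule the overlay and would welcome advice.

Review. The open decision concerns when uncommitted cells first encounter a new environment, which can affect their identity as well as their shape. With Geltrex, for unexplained reasons, an overlay at about 2 hours, with ROCK inhibitor still present, gives mixed cysts containing germ cell-like and amnion-like cells. The customary overnight wait loses the germ cell-like population.

That loss harms only a project that needs those cells. Yours calls for uniform epiblast-like or amniotic cysts, which are what the later overlay favours, so the customary schedule suits you. Let the cells attach overnight in 10 µM Y-27632. At 24 hours, replace the medium with cold-mixed 4% Geltrex in mTeSR without inhibitor, and renew it daily throughout imaging.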